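Read hastily, a shallow stability curve for RNase H means that the protein has a small heat capacity of unfolding. Actually, its apparent stability stops falling in the cold, by a mechanism nobody knows. An equation that forbids this plateau can accommodate it only by reducing the curvature.

My other reading concerned polymer films smoothing out on slippery coatings. They seem remarkably runny if the analysis forbids sliding, because viscosity is the only number available to explain their speed. In both cases, a restriction chosen by the analyst masquerades as a property of the sample.

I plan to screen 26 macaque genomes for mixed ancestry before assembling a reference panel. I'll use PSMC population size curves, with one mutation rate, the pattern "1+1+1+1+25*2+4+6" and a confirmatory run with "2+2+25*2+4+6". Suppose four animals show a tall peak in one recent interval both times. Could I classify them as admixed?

Both runs contain the same untested decision, which is to split the first interval. That is my counterpart of the forbidden plateau or sliding, and recent size is the number left to respond. Although splitting is the accepted cure for false peaks, it also manufactures them in some genomes of a species, probably by starving parameters of information. I could discard four perfectly suitable animals.

So agreement wouldn't justify the label. I need the unsplit "4+25*2+4+6" alongside both split runs for all 26, choosing for each macaque the pattern with the least extreme isolated spikes. A peak absent from the unsplit run is probably artificial, and one present in all three remains unresolved. I'll entertain admixture only for features that extend across several intervals and withstand all three patterns.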